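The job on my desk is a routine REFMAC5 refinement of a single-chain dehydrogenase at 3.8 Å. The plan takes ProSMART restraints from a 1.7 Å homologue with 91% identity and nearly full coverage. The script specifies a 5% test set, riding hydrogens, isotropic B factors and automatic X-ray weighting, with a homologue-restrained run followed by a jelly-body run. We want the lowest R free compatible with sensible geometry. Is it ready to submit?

The obvious worry is an unsuitable reference, but this one is at high resolution and comfortably exceeds 75% in both identity and coverage.

What makes me pause is an ingredient admitted on the argument that it supplies information without costing parameters. That argument only says that the model gains no freedom. The ingredient still enters the function being minimised, so the answer can move, and counting parameters won't tell me which way.

The riding hydrogens are that ingredient. Their effect has to be known from experience: in REFMAC5 at worse than 3 Å they usually raise R free by about half a point, and occasionally by nearly two. I have no explanation, since none is established. As written, the script would probably finish normally with a worse value than necessary, and I would blame the crystal.

It needs one edit, MAKE HYDROGEN NO in both runs. Automatic weighting stays, because a small fixed weight usually does worse. The stages stay separate too. The first will be 40 cycles with EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. The second will be 20 cycles with those restraints removed and jelly-body sigma at 0.01. If clashes later tempt me to restore hydrogens, I will compare paired runs and expect a small R free penalty.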